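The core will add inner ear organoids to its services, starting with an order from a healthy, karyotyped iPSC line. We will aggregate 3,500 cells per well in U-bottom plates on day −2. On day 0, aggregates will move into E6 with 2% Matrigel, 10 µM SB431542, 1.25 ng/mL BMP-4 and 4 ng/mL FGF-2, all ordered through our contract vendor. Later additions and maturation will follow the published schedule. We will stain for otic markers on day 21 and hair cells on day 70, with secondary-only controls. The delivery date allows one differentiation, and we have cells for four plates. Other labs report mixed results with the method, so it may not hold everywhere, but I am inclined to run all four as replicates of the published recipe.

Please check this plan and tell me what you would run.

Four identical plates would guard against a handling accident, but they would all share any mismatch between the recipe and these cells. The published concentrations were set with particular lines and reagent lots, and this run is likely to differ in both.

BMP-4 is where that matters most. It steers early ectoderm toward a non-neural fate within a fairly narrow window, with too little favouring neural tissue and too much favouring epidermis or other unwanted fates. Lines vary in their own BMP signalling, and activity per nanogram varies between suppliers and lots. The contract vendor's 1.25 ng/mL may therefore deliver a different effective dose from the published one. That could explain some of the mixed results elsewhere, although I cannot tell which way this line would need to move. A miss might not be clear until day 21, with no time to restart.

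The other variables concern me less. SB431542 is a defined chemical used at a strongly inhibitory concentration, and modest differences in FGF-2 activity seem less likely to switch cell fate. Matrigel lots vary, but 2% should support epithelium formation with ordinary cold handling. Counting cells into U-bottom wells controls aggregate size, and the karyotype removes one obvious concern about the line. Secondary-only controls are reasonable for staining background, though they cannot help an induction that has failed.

A titration only helps if the working dose lies inside it, which makes its width the next thing to settle. Two or three doublings might seem generous. However, it has been found experimentally that the requirement can approach 20 ng/mL with some supplies. Nobody could deduce that, and support for it is limited, but covering it costs only wells.

I would therefore divide each plate among 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL of a single lot, leaving everything else unchanged. Measure the outer epithelium of about ten aggregates per dose on day 3, while it is still visible. The rule of thumb, likewise drawn from limited experimental data, is that it thins as BMP-4 rises and that about 36 µm marks a promising dose. Given the mixed results in other labs, verify that in your own hands by staining each group on day 21. Fill the order from the doses that make convincing otic vesicles.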